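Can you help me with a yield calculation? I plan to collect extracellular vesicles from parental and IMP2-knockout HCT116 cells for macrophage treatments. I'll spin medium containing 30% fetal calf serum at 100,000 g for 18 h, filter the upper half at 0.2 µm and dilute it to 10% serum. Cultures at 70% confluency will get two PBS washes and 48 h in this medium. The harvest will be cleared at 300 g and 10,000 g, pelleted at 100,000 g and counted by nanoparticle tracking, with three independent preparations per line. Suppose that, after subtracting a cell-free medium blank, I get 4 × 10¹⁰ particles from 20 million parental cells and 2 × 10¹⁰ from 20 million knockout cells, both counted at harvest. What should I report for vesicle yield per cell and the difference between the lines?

If your twofold difference turned out to be wrong despite a clean blank, I would first look at material released by dying cells, which cell-free medium cannot reveal. Depleted serum can slow growth, and nanoparticle tracking counts small debris along with vesicles. However, your cells still have 10% serum, HCT116 generally tolerates two days in such medium, and the clearing spins remove dead cells and most apoptotic bodies. To explain the difference, debris would have to make up half the parental particles while being largely absent from the knockout preparation. Nothing here suggests that much selective death, and a viability reading with your harvest count would document it.

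The other step the blank cannot see is the denominator. Particles accumulate for 48 hours, whereas you count cells only at the end, so a growth difference could distort the comparison. Both lines start at similar confluency and finish at the same number, which limits this effect. As a rough illustration, doubling times of 24 and 36 hours would change the accumulated cell-hours by only about 20%. If the knockout were the slower line, it would have had more cell-hours in which to produce its smaller harvest, so this would slightly understate its deficit.

You can report 2,000 particles per parental cell and 1,000 per knockout cell over 48 hours, a 50% lower yield from the knockout, or a twofold difference. Give the variation across your three preparations, and describe the values as blank-subtracted particles recovered in the 100,000 g pellet per cell at harvest. That wording reflects that recovery is incomplete and that tracking misses the smallest vesicles, while the comparison between identically processed lines stands.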